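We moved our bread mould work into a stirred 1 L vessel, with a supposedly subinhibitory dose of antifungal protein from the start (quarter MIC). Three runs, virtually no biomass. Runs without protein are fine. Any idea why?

My best bet is that a quarter of the MIC isn't subinhibitory in your vessel. A static microplate MIC can greatly overestimate the dose needed in a well-agitated culture, where some antifungal proteins added at inoculation stop growth at a few percent of it, even with richer medium and more spores. Why is unclear, and your protein may differ. Dosing from the start also catches spores as they germinate, when they are most vulnerable, while lower salt or a different pH can make cationic proteins much more potent. If you only need the acute response, grow the mycelium untreated, then dose for one to three hours.

The next suspect is shear, since hyphae with stressed walls may not survive stirring that controls tolerate. Start at around 200 rpm and increase it as oxygen demand rises. Protein can also promote foam that strands spores above the liquid, so look for a ring on the glass, and reduce early sparging if you find one.

Before another run, set up shaken cultures with the vessel's medium, spore density and protein stock at zero and twofold steps from 1/4 to about 1/1,000 MIC, dosed immediately. Include a quarter dose added after germination, at 12 to 16 hours. If the immediate quarter dose fails there too, dose or timing is responsible. If it grows, suspect the vessel, and check an early sample for broken germlings or missing spores.

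If exposure must start at inoculation, pick a dose that inhibits reproducibly but leaves enough dry weight. Confirm it in the vessel, since a twofold increase can turn a small harvest into none.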